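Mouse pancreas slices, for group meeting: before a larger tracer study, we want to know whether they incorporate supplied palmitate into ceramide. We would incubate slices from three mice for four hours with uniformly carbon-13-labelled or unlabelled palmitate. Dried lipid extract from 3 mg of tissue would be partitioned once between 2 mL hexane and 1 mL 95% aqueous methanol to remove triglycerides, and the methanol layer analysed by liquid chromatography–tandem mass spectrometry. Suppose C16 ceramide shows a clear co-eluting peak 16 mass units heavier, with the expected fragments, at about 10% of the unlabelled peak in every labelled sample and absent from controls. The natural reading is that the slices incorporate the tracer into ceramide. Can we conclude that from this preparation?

The claim is qualitative, so the question is whether anything other than incorporation could produce this peak.

The step that first invites doubt is the single hexane partition, since some ceramide may leave with the triglycerides. Ceramide's two hydroxyl groups and amide should favour aqueous methanol far more than a triglyceride does, although recovery may be incomplete. More importantly, labelled and unlabelled C16 ceramide partition essentially identically. Losses would shrink both peaks without creating the heavy one or changing the ratio, and the supposed result shows that enough survives to measure. Ion suppression by remaining lipids would likewise affect both co-eluting forms equally.

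Could the heavy peak be something else? Natural carbon-13 abundance gives effectively no signal 16 units up. An unrelated tissue lipid should also appear in the controls, which receive palmitate too and so share its metabolic effects. A different tracer-derived lipid would escape that control, but would have to match ceramide in retention time, precursor mass and fragments, which is not a credible coincidence.

Free labelled palmitate could follow ceramide into the methanol, so formation during preparation also deserves thought. However, a free fatty acid does not appreciably form an amide with sphingosine under mild drying and partitioning conditions, certainly not enough to reach a tenth of the endogenous ceramide. An association formed in the ion source would not reproduce ceramide's chromatography and fragmentation either.

The shift itself fits the biochemistry. One intact palmitate contributes sixteen carbons whether it enters the acyl chain or the sphingoid base, and either route counts as incorporation. The 10% figure is a labelled-to-unlabelled ratio at four hours rather than a synthesis rate, but no rate is being claimed, and agreement across three mice is adequate for this preliminary question.

I would go ahead with the preparation as planned. The result described would support the conclusion that the slices incorporate supplied palmitate into C16 ceramide.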